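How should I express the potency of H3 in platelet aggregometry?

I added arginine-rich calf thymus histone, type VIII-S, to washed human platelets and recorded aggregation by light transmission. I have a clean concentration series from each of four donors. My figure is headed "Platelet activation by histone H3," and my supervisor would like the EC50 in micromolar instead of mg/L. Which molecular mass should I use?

Most people would divide by 15.3 kDa, but that assumes the powder is H3. Tryptic LC-MS/MS indicates mainly H4 and H2 variants, with little H3, so other histones could be activating your platelets. Keep the EC50 in mg/L and head the figure "mixed core histones," giving the lot number. That composition rests on one laboratory's evidence, so check your bottle by LC-MS/MS, backed by a gel or immunoblot with purified standards. To get an EC50 for H3 itself, repeat the series with recombinant H3.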